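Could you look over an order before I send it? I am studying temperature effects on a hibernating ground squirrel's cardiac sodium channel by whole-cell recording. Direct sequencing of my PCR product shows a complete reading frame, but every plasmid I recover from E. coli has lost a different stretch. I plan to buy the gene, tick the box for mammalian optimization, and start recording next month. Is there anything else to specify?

Leave that box unticked and submit your own design. A gene that rearranges in bacteria can keep doing so after standard optimization, which is aimed at protein yield. Starting from your PCR sequence, replace each codon with its most different synonym. Clean out repeats, promoter-like motifs, GC extremes and rare-codon runs, then confirm the protein is identical. Among workable designs, buy the one sharing the smallest fraction of bases with the original. Experience with this remedy is limited to frog channels, so regrow and fully sequence your plasmid before booking the rig.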